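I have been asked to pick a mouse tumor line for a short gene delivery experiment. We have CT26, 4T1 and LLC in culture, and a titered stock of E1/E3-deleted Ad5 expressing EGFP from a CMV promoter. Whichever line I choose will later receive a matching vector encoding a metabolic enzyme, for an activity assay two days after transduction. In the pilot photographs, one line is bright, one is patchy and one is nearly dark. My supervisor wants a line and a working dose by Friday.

Can I take the fluorescence at face value? It can mislead when an E1A-intact oncolytic adenovirus is put on mouse tumor cells for an immune study. Infection may stall after early gene expression, so a dark line can still make E1A, raise MHC I and CD80, and respond in mice. In that setting I would decide by an E1A blot.

Our vector is E1-deleted. It has no E1A gene, so that blot would be blank however well the particles got in. What I need is expression from the CMV cassette, and EGFP measures that directly. An ordinary reporter titration is the right experiment.

1. I will seed the three lines at similar density and count a spare well of each on the day of infection. A549 cells will show whether the stock works.

2. I will add 0, 10, 100 and 1,000 PFU per cell to triplicate wells, keeping volume and exposure time constant. The stock volume in mL is the cell number times the PFU per cell, divided by the titer in PFU per mL.

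3. At 48 hours I will harvest floating and attached cells, add a viability dye and run flow cytometry. Each line's untreated sample will set its EGFP threshold, because autofluorescence varies between lines.

4. I will record viability, the percentage of live single cells that are green, and their median fluorescence.

5. I will choose the line in which most cells express EGFP at the lowest well-tolerated dose, and repeat that condition on a fresh passage.

6. When the enzyme vector arrives, I will confirm its expression at that dose, using the EGFP vector as the control.

If the dim line stays dim, I will drop it. Whatever the reason for its poor expression, it would be a poor choice for an assay that needs the delivered protein.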